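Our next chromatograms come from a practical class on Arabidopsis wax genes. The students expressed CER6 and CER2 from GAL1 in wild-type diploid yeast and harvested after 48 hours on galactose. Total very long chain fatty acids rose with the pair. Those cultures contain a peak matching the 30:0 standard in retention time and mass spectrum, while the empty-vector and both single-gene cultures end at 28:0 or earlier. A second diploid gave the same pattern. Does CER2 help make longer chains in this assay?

The 30:0 peak appears only when both genes are present, and that is the detail to catch. It is a longer product, identified against a standard and missing from every control.

You may have hesitated at the word galactose. There is reason to hesitate when an induced pair makes more of the usual fatty acids and nothing longer. That can happen with maize proteins that are capable of extension, and you would then repeat with the GPD promoter on glucose for 72 hours before calling the effect purely quantitative. But that worry concerns a product you failed to see. Here the product is in front of you, and galactose induction has plainly been adequate.

So read the traces in the ordinary way. Integrate the peaks, report amount and chain length separately, give the growth conditions, and conclude that CER2 with CER6 supports extension to 30 carbons in yeast. The students have no need to reclone. They should simply stop short of claiming direct binding, or that 30 carbons is the limit in the plant.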